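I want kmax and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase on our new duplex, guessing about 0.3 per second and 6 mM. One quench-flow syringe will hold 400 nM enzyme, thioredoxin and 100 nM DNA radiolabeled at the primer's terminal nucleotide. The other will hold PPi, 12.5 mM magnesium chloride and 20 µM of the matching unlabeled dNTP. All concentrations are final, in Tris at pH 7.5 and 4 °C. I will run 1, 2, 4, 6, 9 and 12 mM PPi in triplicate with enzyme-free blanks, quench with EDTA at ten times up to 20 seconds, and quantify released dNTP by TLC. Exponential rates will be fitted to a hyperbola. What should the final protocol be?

The label should leave the primer as dNTP and stay there. At most 100 nM is released into 20 µM unlabeled nucleotide, so reincorporation will be negligible. Residual exonuclease would give dNMP, which TLC separates. The unlabeled dNTP could bury the label by extending the primer, but only if the next template base also pairs with it, which I can read off the sequence.

The PPi is less certain to stay where I put it. Because my concentrations are final, the second syringe would hold up to 24 mM PPi with 25 mM magnesium for the whole series. Magnesium pyrophosphate is poorly soluble, and I think precipitation there is likely. The highest points would lose the most substrate and metal, flattening the curve into a convincing hyperbola with kmax and Kd both too low. Triplicates might agree, and enzyme-free blanks would reveal nothing.

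Keeping magnesium with the enzyme would cut its contact with PPi to 20 seconds at most, and exonuclease-deficient polymerase should tolerate the wait on ice. The mixture may still be supersaturated, and I can't predict how quickly it will nucleate. Free magnesium will also fall as PPi rises, so the constants will apply specifically to 12.5 mM total magnesium.

My guesses give rates of about 0.04 to 0.2 per second. The 1 mM reaction will reach only about 60% completion, which is tolerable with the faster curves indicating the endpoint. Reaching only twice Kd makes kmax an extrapolation, but more PPi would worsen solubility.

I will move all the magnesium to the enzyme syringe, at 25 mM before mixing, leaving PPi and dNTP in the other. Before using label, I will mix the top concentrations at 4 °C and follow light scattering for a minute, dropping any concentration that clouds within 20 seconds. The remaining protocol stands.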